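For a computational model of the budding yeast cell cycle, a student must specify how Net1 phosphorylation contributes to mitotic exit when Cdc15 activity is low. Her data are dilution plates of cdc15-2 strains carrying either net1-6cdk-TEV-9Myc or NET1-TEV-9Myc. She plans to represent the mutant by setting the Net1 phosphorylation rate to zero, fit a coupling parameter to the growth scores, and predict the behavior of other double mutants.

**1. What could make her predictions point the wrong way?**

Her simulated mutant lacks only phosphorylation, while her real mutant also carries a tag. Tagged net1-6cdk reportedly enhances cdc15-2, yet the untagged allele suppresses it, so the fitted coupling could have the wrong sign. Her tagged wild type cannot reveal effects that require both tag and mutation.

**2. Which data should she obtain before fitting?**

She needs plates made with an untagged allele. She should copy only the substitutions into native NET1 by scarless cassette replacement, sequence the full gene and stop codon, and cross to cdc15-2, germinating at 23°C. She should spot tenfold dilutions of several genotyped double mutants with single-mutant siblings, below and above the cdc15-2 limit. Adding both tagged strains tests the reversal, for which the evidence is limited and partly unpublished.

**3. Would suppression justify an inhibitory link in the model?**

It would not be enough, because the substitutions may do more than prevent phosphorylation. Growth also does not measure exit timing, so rate parameters require observations of synchronized cells.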